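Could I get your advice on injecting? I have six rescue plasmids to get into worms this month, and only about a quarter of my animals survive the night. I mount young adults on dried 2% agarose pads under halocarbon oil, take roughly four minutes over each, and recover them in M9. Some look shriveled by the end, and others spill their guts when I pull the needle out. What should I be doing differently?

Your worms are most likely drying out. Four minutes on a dried pad is too long, so aim for under a minute, mounting one animal at a time with the needle already positioned and flowing. Cover it fully with oil. If worms still shrivel, breathe on the pad before use or make thinner pads.

The spilled guts point to a needle that's too wide or blunt, or to too much volume. Use a fresh needle opened to the finest tip that flows, enter the distal gonad at a shallow angle of about 15 to 30 degrees, and stop once liquid has spread through the arm. Turn off the pressure before withdrawing along the same line. Spinning the DNA at top speed for ten minutes helps keep fine tips from clogging.

Float each worm off immediately with a drop of M9, then move it to a seeded plate with an eyelash and keep it at 20°C.

To separate the causes, mount and recover five worms without injecting. If they die, work on the pads and handling, and if they live, work on the needle. Practice on well-fed N2 until about 80% survive, then inject 15 to 20 per plasmid, which usually gives a few lines. If you're still struggling after a week, send some plasmids to a commercial injection service to protect your deadline.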